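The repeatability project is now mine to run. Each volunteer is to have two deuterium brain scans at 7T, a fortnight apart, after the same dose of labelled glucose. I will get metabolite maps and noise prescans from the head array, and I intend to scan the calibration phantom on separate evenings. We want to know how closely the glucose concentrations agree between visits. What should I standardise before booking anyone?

Dose and timing are obvious, but the lighting circuit belongs on my list too. Room lights can raise receive noise at the deuterium frequency, and turning off their main breaker lowers it. Just writing "lights off" would send everyone to the wall switch, which probably leaves part of the noise. That is an inference from one room, with the cause still open, so I cannot say how much our repeatability stands to gain.

I need facilities to trace the circuit, authorise us to switch it, and confirm that we keep the intercom, ventilation, oxygen monitor and emergency lights. Then each visit goes the same way. I warn the volunteer, shut the RF door, cut the breaker and verify that I can monitor them. Power returns after all prescans and imaging, before they come out.

Those evening phantom scans would be easy to forget. Calibration assumes similar noise covariance in phantom and person, so matching the conditions is a sensible precaution.

I am putting "breaker off" on the checklist for both visits and every phantom run.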